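A phage uptake assay is meant to count the bacterial viruses that enter mammalian cells. Those bound outside are counted too, unless repeatedly displaced with a soluble form of their receptor. Any assay of total recovery risks confusing adhesion with incorporation in this way.

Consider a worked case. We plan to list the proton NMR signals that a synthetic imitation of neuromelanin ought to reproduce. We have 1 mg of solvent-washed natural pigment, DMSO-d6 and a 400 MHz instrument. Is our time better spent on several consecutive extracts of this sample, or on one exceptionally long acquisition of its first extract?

The list would rest on total recovery, which lets adhering substances pass as constituents. The pigment grain stands for the cell, and its loose coating for surface phage. Since only about 5% dissolves, that coating is conspicuous. Longer averaging would merely define it better, and chemists might set out to imitate a contaminant.

Use consecutive extracts, because the first can contain impostors, notably an aromatic peak at 7.2 ppm. Unlike phage, these need no competitor, as fresh solvent removes them. Extract the same pellet three or four times, stirring very slowly in 0.7 mL for 48 hours without sonication. Record each clear supernatant with water suppression and roughly 8,000 scans. Then measure diffusion, and list persistent peaks that travel no faster than dolichol's at 5.1 ppm.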